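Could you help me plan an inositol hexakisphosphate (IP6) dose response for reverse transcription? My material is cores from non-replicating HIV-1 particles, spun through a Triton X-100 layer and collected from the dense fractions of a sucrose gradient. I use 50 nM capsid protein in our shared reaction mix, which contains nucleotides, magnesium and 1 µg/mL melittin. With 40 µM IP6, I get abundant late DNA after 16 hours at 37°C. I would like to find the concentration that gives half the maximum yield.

You can run an ordinary dose response in the mix you have.

A melittin dose that low would matter if you were relying on it to open enveloped particles. In that setting, less than about 2.5 µg/mL at your capsid input may allow late DNA without added IP6, perhaps because remaining membrane protects the core. One would then titrate melittin with and without IP6. Your cores have already lost their envelopes to detergent and been separated on a gradient, so you have no reason to add that step.

1. Use one pool of cores at 50 nM capsid protein throughout. Keep it cold and handle all aliquots alike. Account for any IP6 carried over from the isolation buffers.
2. Prepare triplicate reactions with 0, 1, 3, 10, 20, 40, 100 and 200 µM added IP6. Keep pH, nucleotides, magnesium and sucrose carryover constant. Add the cores last so that none wait in diluted form for their IP6.
3. Include reactions without dNTPs to measure preexisting DNA, including plasmid, and a PCR blank.
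4. Incubate for your usual 16 hours at 37°C, purify the DNA, and quantify early and late products against standards.
5. Subtract the no-dNTP background and plot late copies against IP6 concentration, c. Fit Y = bottom + (top − bottom) × c^h / (EC50^h + c^h), where h describes the steepness. Extend the range if there is no plateau. If yield falls at the highest doses, report that separately and fit the rise and plateau.
6. Repeat with independent core preparations and report the EC50 with its uncertainty.

The EC50 is the concentration halfway between baseline and maximum yield. You can read it in the usual way, as a measure of how much IP6 these cores need in this buffer.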